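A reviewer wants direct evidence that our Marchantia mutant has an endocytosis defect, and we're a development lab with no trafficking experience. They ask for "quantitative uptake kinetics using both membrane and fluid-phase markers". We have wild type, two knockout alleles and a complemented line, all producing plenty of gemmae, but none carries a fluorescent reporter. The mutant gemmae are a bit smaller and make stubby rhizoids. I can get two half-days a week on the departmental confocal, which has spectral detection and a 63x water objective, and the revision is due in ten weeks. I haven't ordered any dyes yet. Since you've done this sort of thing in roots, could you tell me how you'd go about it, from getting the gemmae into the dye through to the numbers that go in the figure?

I'd build the figure around an FM4-64 time course, with Alexa Fluor 488 hydrazide as the fluid-phase marker. Neither needs a reporter. Order both now, and allow two weeks for piloting, five for data and three for analysis and writing.

Take gemmae from cups of matched age and submerge them in liquid half-strength B5. Start with 5 µM FM4-64 for five minutes, rinse twice and mount with a spacer. If staining is patchy, try gemmae grown overnight. Image at 10, 20, 30, 45 and 60 minutes from dye addition, staggering the samples. With the 63x, excite at 514 or 561 nm and collect at about 600 to 650 nm to limit chlorophyll signal. Take short, unsaturated stacks of the same epidermal region at fixed settings, skipping damaged cells that flood with dye.

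In Fiji, with filenames blinded, divide background-subtracted mean intracellular intensity by mean plasma membrane intensity. Compare similarly sized cells, since the mutant's may be smaller. Aim for five to ten cells in each of five gemmae per line, on at least three days, with all four lines each day. Plot the ratio against time and compare initial slopes, using days as replicates. You're looking for slower uptake in both alleles, restored by complementation.

Pilot the hydrazide early, because fluid-phase uptake in plants is often faint. Try 1, 2 and 4 mM for 30, 60, 120 and 240 minutes, wash well, and measure intracellular fluorescence, including the vacuole, at 500 to 550 nm with 488 excitation. Lucifer Yellow is the fallback, although anion transporters can also move it. If neither is detectable in wild type, show the reviewer that and limit your claim to membrane uptake.

For both dyes, include unstained gemmae for autofluorescence and ice-cold ones to suppress endocytosis. Keep rhizoids out of the main comparison, because their altered growth could itself change uptake. If the two markers disagree at early times, they may simply cross the wall at different rates, so try loading both on ice for about 45 minutes, washing cold and timing from rewarming.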